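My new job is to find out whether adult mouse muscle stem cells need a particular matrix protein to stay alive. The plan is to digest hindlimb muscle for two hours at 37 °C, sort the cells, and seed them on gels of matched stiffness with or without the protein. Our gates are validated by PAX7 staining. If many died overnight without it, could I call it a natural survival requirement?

Most people would ask about contaminating fibroblasts, but the PAX7 validation covers that.

What holds my attention is the long extraction just before a test of normal behaviour. Living cells adjust to an ordeal while it is happening, so the assay starts from an altered state. Cartilage cells do this during overnight release from their tissue, piling up stress proteins that then look native.

For me, the altered property would be readiness to die. Deaths would run high, and a protein that merely helps cells recover from isolation could look like something healthy cells depend on. I couldn't tell those explanations apart.

Digesting muscle activates p38 and JNK in its stem cells, harming survival and engraftment whether or not they are cultured. So I'll inhibit both from harvest through sorting, with 10 µM SB202190 and 2.5 µM SP600125, diluted tenfold for harvest and washes. I'll digest for 20 minutes, put the released cells on ice, and finish the fragments in another 20. Then I'll wash out the drugs and see whether these protected cells still need the protein.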